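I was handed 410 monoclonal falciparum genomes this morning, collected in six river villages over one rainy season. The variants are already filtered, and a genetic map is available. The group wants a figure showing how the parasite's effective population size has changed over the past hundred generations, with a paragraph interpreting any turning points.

I'll feed hmmIBD segments of at least 2 cM into IBDNe, but first I need to think about who is in this sample. Neighbors infected in one season could easily carry sibling parasites. Their segments, under 1.5 generations old, can contribute to a false dip near generation 20 however good the calls are. My reflex would be a 4 cM floor, yet sibling segments would pass it and my older estimates would suffer.

Other groups have had mixed results here, so I need my own check. I'll simulate a smooth history matching our sample count, markers and recombination, and keep the trees. Then I'll delete true segments younger than 1.5 generations, plus calls overlapping them in the same pair. Fitting true and called sets before and after deletion separates kinship from calling error.

I can't age the village segments. Instead I'll compute shared cM over map cM and drop one member of pairs above 0.9, 0.5, 0.35 and 0.25 in turn. That shortcut is unvalidated, so the simulation must show when it inflates recent sizes. My paragraph will describe the trend and leave any bottleneck undated without outside evidence.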